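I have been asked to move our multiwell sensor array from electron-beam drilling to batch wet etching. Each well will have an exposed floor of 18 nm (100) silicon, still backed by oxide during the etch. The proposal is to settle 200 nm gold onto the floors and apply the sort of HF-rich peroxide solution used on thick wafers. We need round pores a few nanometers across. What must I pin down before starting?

The peroxide concentration comes first. I cannot rely on excess HF to keep the gold on course in this floor. Even at 19 M HF, 155 mM peroxide sends it sideways, making slits less than 10 nm wide and up to micrometers long. I need about 20 mM, and compromising at 40 or 80 would give inconsistent results.

Why should less peroxide help? My best guess is that the gold lets go on meeting the oxide, whereas at high peroxide it clings and carries on etching. Simple slowing of its travel is my second choice. Could I use weaker HF at the same ratio? Perhaps, but I cannot tell whether ratio or concentration governs the outcome, so I will match both.

My sequence will be as follows.

1. I will arrange full HF precautions before opening anything, since a small exposure of skin to this solution can kill.

2. I will deposit the gold on one array and tape its back.

3. I will freshly combine 3.2 mL of water, 6.4 mL of 49% HF and 20 µL of 30% H2O2. That is 160:320:1, or about 19 M HF and 20 mM peroxide.

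4. I will wet the floors for 60 seconds, using 20 µL per 5 × 7.5 mm as a guide, then rinse and dry.

5. I will image SEM fields several micrometers wide. The pores should be just 4–5 nm across, so I will find them by their round oxide undercuts of about 200–300 nm. A track beside some of them is normal.

6. If I get slits where pores should be, I will try 10 mM peroxide at the same HF, and see both whether the slits go and whether pores still open.

The first array goes into 160:320:1, and I will leave the thick-wafer solution out of the process.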